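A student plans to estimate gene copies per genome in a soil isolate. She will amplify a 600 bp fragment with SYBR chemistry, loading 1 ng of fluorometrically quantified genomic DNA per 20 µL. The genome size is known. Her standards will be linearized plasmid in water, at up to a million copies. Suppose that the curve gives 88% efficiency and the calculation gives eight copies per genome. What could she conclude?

She could not yet conclude that the gene is multicopy. Her inference assumes that a purified reference behaves like a target embedded in bulk material. If the two multiply at different rates, the accumulated difference is mistaken for a difference in starting amount.

Her genomic wells contain 0.05 ng/µL of DNA, while her standards are below 0.001 ng/µL. At this amplicon length, DNA-poor reactions can be far less efficient, although the mechanism is uncertain. Slow standards make any sample appear richer, easily enough to turn one copy into eight. The 88% figure is no defence, because a dilution-series slope can look acceptable when the individual reactions are poor.

She should repeat the measurement with about 0.05 ng/µL of non-target DNA in the master mix for every reaction. After estimating each well's baseline, she should fit log10 fluorescence against cycle over four to six exponential cycles, and calculate percent efficiency as 100 × (10^slope − 1). The copy number becomes credible when plasmid and genomic efficiencies agree, ideally with a known single-copy gene also reading near one.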